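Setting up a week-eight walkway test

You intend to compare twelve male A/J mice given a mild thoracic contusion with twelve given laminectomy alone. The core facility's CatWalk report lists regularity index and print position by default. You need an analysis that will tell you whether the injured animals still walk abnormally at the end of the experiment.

The strain is what matters here. A/J males score poorly on both default measures even after sham surgery, and neither clearly reveals a mild contusion at eight weeks. The default report could falsely suggest recovery.

Ask the core to export time on girdle support (only the forepaws or only the hindpaws down) and four-paw support, which do detect the deficit. Obtain at least three continuous runs per mouse, with speeds. Compare both measures with your A/J laminectomy group, check whether the differences persist after speed adjustment, and report them with Basso Mouse Scale scores.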